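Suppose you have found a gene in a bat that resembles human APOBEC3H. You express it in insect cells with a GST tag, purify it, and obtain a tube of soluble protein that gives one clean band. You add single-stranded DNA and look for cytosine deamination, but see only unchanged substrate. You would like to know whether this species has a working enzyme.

Before you answer, consider its human relative. GST-tagged APOBEC3H haplotype I from insect cells can work while attached to glutathione resin and show nothing once eluted. A silent eluate therefore cannot establish that an enzyme is dead.

So make a new batch, wash the beads, and give them the DNA at once. Keep them suspended, then test the supernatant for uracil with glycosylase, alkali and a gel.

That behaviour is known for one construct, so for your bat it is only a precaution. Run equal amounts of bound and eluted protein together. Product from beads alone points to loss during elution.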